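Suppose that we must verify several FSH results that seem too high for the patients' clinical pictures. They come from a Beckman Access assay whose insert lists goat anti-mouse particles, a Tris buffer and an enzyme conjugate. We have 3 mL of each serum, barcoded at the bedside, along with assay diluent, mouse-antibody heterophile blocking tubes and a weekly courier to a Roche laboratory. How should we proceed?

Bedside barcoding makes the obvious explanation, swapped specimens, unlikely.

Before choosing a test, notice that one candidate reagent is itself a target for the assay's antibodies. A reagent that joins in the measurement can create an error while supposedly removing one. The blocker's mouse antibodies could bind these particles, so a treated FSH value might be further from the truth than the original.

For FSH this is a suspicion, with thin evidence from other Beckman hormone assays. The firmer warning comes from Beckman LH, where most treated sera barely move but a sizeable minority rise 2- to 40-fold while staying steady on Roche, probably through that interaction.

Therefore send untreated serum to the Roche laboratory first. If you then evaluate the tubes, run treated and untreated aliquots on both platforms, including several interference-free controls. A fall into agreement suggests real interference. A rise on Beckman alone suggests an artifact, and should never be issued as a corrected result.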